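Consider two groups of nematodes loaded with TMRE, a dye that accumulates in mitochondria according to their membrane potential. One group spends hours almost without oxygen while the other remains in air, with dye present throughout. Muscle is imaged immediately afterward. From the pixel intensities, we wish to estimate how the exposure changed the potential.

Hypoxia also generates protein aggregates that TMRE stains. Let ordinary mitochondrial pixels have intensity I, and let these puncta cover a fraction f of the mask at intensity rI. Then:

Mean = (1 − f)I + frI = I[1 + f(r − 1)].

Since f is near zero in air, the inflation mainly affects hypoxic animals and can conceal falling I. To recover I, remove the puncta with a margin of one resolution width, take the remaining median, and count puncta separately. The real bias is unmeasured, so compare results with and without removal.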